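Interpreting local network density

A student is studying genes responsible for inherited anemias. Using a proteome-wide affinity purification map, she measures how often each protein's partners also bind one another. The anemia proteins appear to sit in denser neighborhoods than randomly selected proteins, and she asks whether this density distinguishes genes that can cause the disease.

Disease genes gather in particular functions, and each function has its own wiring. Ribosomal proteins, for instance, are densely linked whether or not they cause anemia. Even uniform screening or degree-matched controls preserve that confounding. She should therefore assemble many equally sized non-disease sets that mirror her list's functions. Multiple annotations per gene defeat simple quotas, so she should repeatedly exchange one control gene, accepting the exchange whenever Σ(disease count − control count)², summed over process terms, decreases. If these sets are just as clustered as hers, functional makeup could account for the observation.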